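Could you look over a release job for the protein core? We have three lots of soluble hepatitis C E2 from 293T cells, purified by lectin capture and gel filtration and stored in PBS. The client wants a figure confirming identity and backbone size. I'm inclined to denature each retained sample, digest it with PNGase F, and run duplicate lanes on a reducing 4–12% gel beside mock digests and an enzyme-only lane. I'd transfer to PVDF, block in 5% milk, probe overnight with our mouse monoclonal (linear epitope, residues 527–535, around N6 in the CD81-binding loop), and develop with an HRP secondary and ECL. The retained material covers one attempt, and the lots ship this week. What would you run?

Your digest and gel suit the question. E2 from 293T cells carries N-glycans that PNGase F should remove well after denaturation, provided the SDS is countered with the usual nonionic detergent. Reduction should not harm a linear epitope, PBS is compatible, and milk is fine for this detection. Residual O-glycans could leave the band slightly heavy, but are unlikely to obscure the result.

My concern is that the digested protein differs from the mock in sequence as well as in sugar. PNGase F converts each glycosylated asparagine to aspartate, and N6, at residue 532 in standard numbering, lies inside your 527–535 epitope. Wherever that site was occupied, digestion puts a new negative charge in the antibody's binding site. The antibody may tolerate it, and I can't tell from the mapping alone. If it doesn't, you would see good mock lanes and faint or empty digest lanes, with no backbone size and no material for a repeat.

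A total protein stain is an uncertain fallback. Depending on your construct, the stripped ectodomain should run at roughly 30–40 kDa, close to PNGase F at about 35 kDa. Your enzyme-only lane would reveal that overlap but could not resolve it.

I would run the digests as planned, but arrange the duplicates as two complete sets, each with digests, mocks, a ladder and an enzyme-only lane, using two gels if necessary. Probe one with your monoclonal and the other with an antibody that does not depend on a glycosylation site, preferably anti-tag if the construct has one, or otherwise a polyclonal anti-E2 suitable for denatured protein. Have it in hand before you use the samples. The monoclonal then establishes identity from the mock lanes, and the second antibody supplies backbone size even if the first loses its epitope, at no extra cost in retained material.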